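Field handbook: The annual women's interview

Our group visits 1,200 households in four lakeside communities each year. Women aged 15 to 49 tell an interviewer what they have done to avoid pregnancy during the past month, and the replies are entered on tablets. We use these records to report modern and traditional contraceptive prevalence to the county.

1. After the open question, describe and ask about every unmentioned method with every woman. Volunteered answers miss modern use, and even implant and injectable reports can double in some places.
2. Save prompted answers separately, so that you can subtract weighted prevalence before prompting from prevalence afterward.
3. Report gains under both counting rules, because the comparison changes. Expect modern gains to lead when only the most effective method counts, and possibly to rival traditional gains when all count.
4. Pilot in each community and check insertion and injection dates, because other teams' findings are mixed.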